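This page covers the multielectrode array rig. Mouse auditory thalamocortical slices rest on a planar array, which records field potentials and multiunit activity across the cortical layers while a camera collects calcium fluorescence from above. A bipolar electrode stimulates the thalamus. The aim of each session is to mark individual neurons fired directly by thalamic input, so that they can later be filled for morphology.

1. Image beside the layer 4 contact with the largest early potential, where input is strongest. Watch a layer 5 contact for sustained firing, which signals recurrent bursts (UP states).
2. Increase the current until four pulses at 40 Hz consistently produce bursts in normal ACSF. Do not retreat below burst threshold, because direct spiking often needs more current than bursting does.
3. Change to ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. This suppresses network spikes, which the camera cannot distinguish from direct ones.
4. Require absent bursts and an unaltered early potential at the same current, showing that the input survived. If bursts remain, recheck both baths with less current.
5. In this bath, average at least nine burst-free sweeps to reduce noise. Mark cells with ΔF/F beyond three baseline standard deviations over about 130 ms. Raised spike thresholds may hide some targets.
6. Wash out to verify recovery, and check spike timing when patching, since marked cells are not necessarily monosynaptic.
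7. Log an intensity series, because the threshold ordering is only thinly documented.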